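Dear Student,

Staining for the surface protein CD115 is meant to pick out macrophages among immune cells. In the resting mouse abdominal cavity, however, apparent dendritic cells carry it too. Counting every stained cell as a macrophage inflates one tally at the other's expense, and a second stain, RELMα, is needed to divide the mixed group.

Geneticists have a similar difficulty with a mouse line built to delete genes in brown fat. Tests on the obvious organs make it look exclusive, yet a broad survey with a fluorescent reporter shows activity in a few cells of the brain's choroid plexus. In both cases, "specific" only covers the alternatives that somebody examined. Now to your plan.

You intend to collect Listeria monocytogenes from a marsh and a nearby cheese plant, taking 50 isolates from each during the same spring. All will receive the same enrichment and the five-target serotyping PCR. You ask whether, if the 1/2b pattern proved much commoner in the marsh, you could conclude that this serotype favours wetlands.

Not yet. The band pattern is your CD115, and marsh strains are the corner that the usual survey leaves out. Any other serotype sharing the pattern will be added to 1/2b and subtracted from its own group. If that happens more in the marsh, it could create your entire habitat preference.

Such strains exist in surface water. Besides 1/2b, 3b and 7, the combination of prs and LMOf2365_2059 alone occurs in a 4b clone lacking LMOf2365_1900, and in 1/2a strains that have shed lmo0737 and picked up LMOf2365_2059. Another PCR run would merely repeat the answer. Unlike the cytometrist, you shouldn't settle for one extra marker, since these genes come and go. Take every isolate with that pattern, from both sites, and establish its serotype by core-genome relatedness to known references or by complete O and H serology. Then compare the habitats.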